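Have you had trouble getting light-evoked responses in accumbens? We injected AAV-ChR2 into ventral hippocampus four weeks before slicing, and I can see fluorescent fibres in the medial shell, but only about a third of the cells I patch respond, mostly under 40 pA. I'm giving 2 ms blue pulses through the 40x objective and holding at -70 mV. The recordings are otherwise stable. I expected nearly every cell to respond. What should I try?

My best bet is too little ChR2 at the terminals, since well-labelled ventral hippocampal input should drive most medial shell cells. Waiting six to eight weeks often helps. Check the injection sites too, because missing ventral subiculum and CA1 leaves the projection sparse.

Weak light is next likeliest, and quickest to test. Open the diaphragms, check the filter, and measure the output, aiming for roughly 5 to 10 mW/mm² at 470 nm. Then patch within the brightest fibres and try 5 ms pulses, 20 seconds apart. If responses keep growing with power, light is limiting.

If they plateau while still small, patch a fluorescent hippocampal cell. A photocurrent of only tens of picoamps points to poor expression, so try a fresh or higher-titre virus. A large one points back to targeting or time.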